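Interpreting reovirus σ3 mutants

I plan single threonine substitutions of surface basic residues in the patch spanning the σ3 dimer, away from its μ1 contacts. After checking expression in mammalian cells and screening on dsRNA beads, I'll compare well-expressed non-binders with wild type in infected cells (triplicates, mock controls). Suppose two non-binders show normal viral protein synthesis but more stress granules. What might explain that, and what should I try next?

The natural link is PKR. σ3 restrains this dsRNA-activated kinase, and weaker restraint would increase eIF2α phosphorylation, stall initiation and promote granules. Normal viral protein synthesis is compatible with that. eIF2B is several-fold scarcer than eIF2, so phosphorylating roughly a fifth or a third of eIF2α can substantially inhibit translation. Host messages make up most of the stalled material, while abundant reovirus messages, translated in and around factories, can be comparatively resistant.

One risk is that your two readouts cover different cells or times. Granules form within minutes, whereas viral protein accumulates over hours. If granule-positive cells rose from 5% to 20% and made no viral protein at all, bulk synthesis would fall by only about 16%, which a blot could easily miss. Reovirus also induces early granules that later dissolve, so a delay could resemble a persistent defect. Neither would negate the phenotype, but both affect whether viral translation is really resistant.

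The other risk is equating failure on beads with failure to sequester RNA in cells. As a rough estimate, a million σ3 molecules per cell is around a micromolar, while most genomic dsRNA is enclosed in particles. A weak binder could therefore still cover the little that is exposed, and the same basic patch might affect PKR or granule proteins separately. Two mutants agreeing supports a role for the patch, but cannot distinguish these functions.

My leading explanation is weaker suppression of PKR signalling, with viral translation largely spared. Using viruses that encode the mutations, so that no wild-type σ3 is present, match the infected fractions and follow phospho-PKR and phospho-eIF2α over time. Image G3BP1, viral antigen and a short puromycin pulse in the same cells. Then repeat in PKR-knockout cells. I expect the excess granules to disappear. If they persist, use ISRIB to test for other eIF2α-dependent signalling before pursuing RNase L or direct effects on G3BP1.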